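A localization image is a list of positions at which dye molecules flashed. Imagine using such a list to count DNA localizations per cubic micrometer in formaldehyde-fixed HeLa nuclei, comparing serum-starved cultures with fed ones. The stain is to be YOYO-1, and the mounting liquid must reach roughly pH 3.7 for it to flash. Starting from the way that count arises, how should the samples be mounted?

The reported density is N/V, where N counts localizations and V is the volume at the time of recording. Mounting affects both terms.

Take V first. A sudden change to pH 3.6 water leaves about 0.6V within ten minutes, despite fixation. For a given N, the density becomes N/(0.6V), about two-thirds too high. This factor cancels between cultures only if we assume that both shrink equally.

The distortion depends on speed, and is much smaller at confocal resolution when the same pH is reached over hours. The acid should therefore be generated gradually around the cells. Seal stained samples in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Wait three to five hours, until a companion sample nears pH 3.7, then record isolated flashes at 1–2 kW/cm² near 490 nm.

Now take N. Direct acid gives sparse flashes and rapid bleaching, whereas the enzyme buffer gives dense localizations, possibly because it also removes oxygen.

Both terms favor the same choice, so mount starved and fed cells in fresh enzyme buffer with equal waiting times.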